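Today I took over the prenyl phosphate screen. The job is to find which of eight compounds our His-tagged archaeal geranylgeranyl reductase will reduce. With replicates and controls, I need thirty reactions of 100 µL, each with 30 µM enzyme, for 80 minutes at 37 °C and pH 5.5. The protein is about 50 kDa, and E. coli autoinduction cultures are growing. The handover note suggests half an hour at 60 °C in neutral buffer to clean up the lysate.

What I need is enzyme that remains dissolved at pH 5.5, and heat tolerance does not promise that. This reductase can come through neutral heating looking fine, then mostly precipitate on acidification. I would be recording false negatives. I will skip the heating and use cobalt resin tips.

The requirement is 30 µM × 3 mL × 50 kDa / 1000, or 4.5 mg. At roughly 0.15 mg per millilitre of well-optimized culture, that means 30 mL, so I will harvest 50 mL for margin.

After lysis and clarification, I will bind, wash with neutral buffer and elute at pH 7.4 in a little 10 mM phosphate, 50 mM NaCl and 25 mM EDTA. Acidic elution would cost recovery, and imidazole could upset derivatization. Succinate goes in only at reaction assembly, when I will measure the pH.

Support for avoiding heat is thin, so one aliquot gets a full 80-minute rehearsal. I will spin it, run pellet beside supernatant on a gel, and confirm conversion of a known substrate before committing the batch.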